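Dear student,

Read hastily, a bare yeast plate containing guanidine says that the cells cannot live without Hsp104, the chaperone that guanidine inhibits. They can. On a cool bench, the standard dose has a separate toxicity, possibly involving sterol production.

Similarly, blocking a neuron's N-type calcium channels can increase calcium entry. Those channels switch on potassium channels that end the voltage spike, so the blocker prolongs the spike and lets calcium in elsewhere. Both drugs move the measurement by a path that their labels omit. Keep them in mind for your project.

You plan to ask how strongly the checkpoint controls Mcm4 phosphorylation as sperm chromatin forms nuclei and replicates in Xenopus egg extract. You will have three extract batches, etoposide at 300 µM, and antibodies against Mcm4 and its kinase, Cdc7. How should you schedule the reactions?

Your drug has an unlabelled path too, which would be counted as checkpoint action. Like guanidine's, it opens under particular conditions, here while sperm are decondensing. Etoposide can then trap topoisomerase II and produce small nuclei that bind less Cdc7, whatever the checkpoint does. Like the altered spike, those nuclei change the setting of your measurement, though your error would be an overestimate. The caffeine-reversible loss of Mcm4 phosphorylation probably needs both the checkpoint's phosphatase and this weakening of an otherwise dominant kinase.

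Fortunately, you can wait out the sensitive period. Incubate sperm at 23 °C, look for formed nuclei in each batch, and add etoposide at about 30 minutes, confirming that the checkpoint still fires. Other groups' findings are uneven, so run a time-zero comparison, with and without 5 mM caffeine, and see for yourself whether Cdc7 stays low while Mcm4 recovers.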